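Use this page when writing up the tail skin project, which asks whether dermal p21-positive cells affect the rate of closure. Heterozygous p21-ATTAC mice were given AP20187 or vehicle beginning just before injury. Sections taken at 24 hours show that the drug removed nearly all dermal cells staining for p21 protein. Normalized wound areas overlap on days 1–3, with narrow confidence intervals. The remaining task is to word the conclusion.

Report that dermal depletion had no detectable effect on early closure.

1. Cite the staining as your justification. Homozygotes are needed when one copy kills too few cells, as can happen after a single 2 mg/kg dose. Here the cells were removed, so the result stands.

2. State the timing, because p21 arises from stored mRNA within roughly 90 minutes, and treatment covered that early phase.

3. Limit the claim to this site and population. Results differ between labs, so check what effect sizes your intervals exclude.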